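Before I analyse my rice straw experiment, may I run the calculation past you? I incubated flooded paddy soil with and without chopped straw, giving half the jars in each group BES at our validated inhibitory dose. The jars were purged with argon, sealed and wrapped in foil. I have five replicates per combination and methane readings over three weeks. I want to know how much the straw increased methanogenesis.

Use the ordinary control-minus-BES difference for each soil treatment, then compare those differences. That calculation becomes unreliable in oxygenated water under light, where BES can stimulate other methane production enough to hide inhibition. Photosynthetic bacteria are the suspected cause. Your argon purge and foil made these dark, anoxic soil incubations, so you have no need for extra light treatments or transcript measurements on that account.

Convert the readings to total methane per jar, allowing for dissolved gas and sample withdrawals. Fit a slope for each jar over a common, approximately linear period, and express it per gram of dry soil. If straw changed the lag so much that no such period exists, use cumulative production over the three weeks.

Then calculate:

straw effect = (straw control − straw with BES) − (plain soil control − plain soil with BES)

The interaction term in a two-factor linear model gives this contrast and its confidence interval. Confirm from the time courses that inhibition lasted throughout, and report the result as the change in methanogenesis due to straw.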